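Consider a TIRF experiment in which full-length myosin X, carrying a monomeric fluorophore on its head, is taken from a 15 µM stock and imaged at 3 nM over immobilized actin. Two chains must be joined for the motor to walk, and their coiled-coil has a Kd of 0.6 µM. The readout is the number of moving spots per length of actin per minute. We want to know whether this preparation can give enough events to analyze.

Runs come from active dimers. With monomer M and dimer D, total chain concentration is C = M + 2D, and at equilibrium Kd = M²/D. Solving gives

M = (Kd/4)(√(1 + 8C/Kd) − 1).

The paired fraction, f = 1 − M/C, is 87% in the stock and 1% at 3 nM. Stopping here predicts nearly empty movies.

However, dilution scales M and D equally, leaving f initially unchanged. Afterward, dD/dt = k_on·M² − k_off·D. Reassociation is now slight, so

f(t) ≈ 0.01 + 0.86 exp(−k_off·t).

Run frequency is proportional to a·C·f(t), where a is the active share of dimers. Autoinhibition reduces a, but a small share suffices. Kd fixes only k_off/k_on, so guessing k_on cannot establish that the excess disappears before imaging.

The procedure follows from maximizing starting f and minimizing t. Keep the stock concentrated, ready the chamber, then dilute and load immediately, separately for each chamber. For myosin X, this can provide ample runs without cargo or forced dimerization.

Because k_off is unmeasured, check the model by following run frequency in unbleached fields and comparing with a dilution left to stand.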